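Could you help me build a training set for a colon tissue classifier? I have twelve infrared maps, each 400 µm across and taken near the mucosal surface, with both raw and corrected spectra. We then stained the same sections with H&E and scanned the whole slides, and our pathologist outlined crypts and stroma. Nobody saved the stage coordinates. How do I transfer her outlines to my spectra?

Locate each map by maximizing restricted mutual information, then transfer the outlines. Label background in both images, using raw absorbance and near-white stain pixels, and cluster the tissue at matched pixel size. Score positions with RMI = MI + m·log(1−α) + b·log(1 + αm/b), using α = 0.25 and one logarithm base. Here MI is mutual information including background, b the fraction of pixels empty in both images, and m the fraction empty in exactly one. Drop the last term if b = 0. Plain MI, even with a background class, counts tissue lying on glass as agreement, pulling maps toward glassy regions and mislabeling your spectra.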